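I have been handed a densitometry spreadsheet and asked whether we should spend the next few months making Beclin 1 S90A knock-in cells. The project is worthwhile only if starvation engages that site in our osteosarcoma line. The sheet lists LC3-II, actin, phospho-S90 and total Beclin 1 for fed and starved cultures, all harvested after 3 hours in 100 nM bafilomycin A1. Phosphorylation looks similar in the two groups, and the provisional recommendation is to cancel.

Before I cancel anything, I need a resting baseline, and this sheet has none. That bafilomycin exposure can drive S90 phosphorylation in fed cells, apparently because inhibiting the vacuolar ATPase generates reactive oxygen species. Similar bands could mean that starvation does nothing, or that the drug has already lifted the control.

I will set up fed and starved cultures, each with drug or vehicle. For every lane I will calculate P, phospho-S90 over total Beclin 1. The number that decides the project is P(starved)/P(fed) from the vehicle lanes. A reproducible rise there would justify going ahead.

Separately, P(fed with drug)/P(fed) will tell me how far the old reference was displaced. I cannot borrow a correction factor, because the evidence is qualitative and covers few lines. Nor can I subtract the drug effect from the old numbers, since the two stimuli may not add.

To test the cause, I will pretreat extra fed dishes with 5 mM N-acetylcysteine for 1 hour, then give drug or vehicle. Losing the induced band would support the oxidative explanation, which is still tentative. These dishes stay out of the main comparison because antioxidants can change autophagy too.

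We will also need flux values for the parental line. In each medium, I will take LC3-II/actin with drug minus LC3-II/actin without it. A phosphomimetic S90 mutant raises basal autophagy, so the drug might inflate the fed estimate. That bias is unproven, but I will cross-check against p62 loss in the vehicle lanes.

If the drug moves P about as much as starvation does, I will try shorter exposures and choose one that still builds up LC3-II with little phosphorylation. If the band's identity is doubtful, I can check it by transiently expressing tagged wild-type and S90A protein.

For now, my recommendation is to hold the decision until we have the drug-free ratio.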